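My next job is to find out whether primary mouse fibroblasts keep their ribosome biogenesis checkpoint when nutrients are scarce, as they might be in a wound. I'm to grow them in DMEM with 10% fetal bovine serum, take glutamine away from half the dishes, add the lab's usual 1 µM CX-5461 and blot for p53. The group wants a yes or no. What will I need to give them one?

I need evidence that the drug has done its first job, which is lowering pre-rRNA. Glutamine withdrawal suppresses p53 induction by 1 µM CX-5461 in several cancer lines. In HCT116, pre-rRNA doesn't fall at that dose either, and 10 µM brings back both responses. If my fibroblasts behave that way, a blot alone would have me calling a working checkpoint broken. The rescue isn't established for these cells, so I'll test both doses.

1. I'll prepare glutamine-free DMEM with 10% serum, add 4 mM glutamine to half, and give the cells 16 hours in each medium.
2. In both media, I'll treat for 8 hours with vehicle, 1 µM or 10 µM CX-5461. Extra dishes will get an MDM2 inhibitor to show whether p53 can accumulate at all.
3. I'll blot for p53 and measure pre-rRNA by RT-qPCR of the mouse 5′ external transcribed spacer.
4. I'll express each value relative to vehicle in the same medium, so that starvation's own effects aren't credited to the drug.

The decision rests on reading the two measurements together in the deprived cells. If 1 µM lowers pre-rRNA and raises p53, I keep it. If that takes 10 µM, I use 10 µM or titrate down. If pre-rRNA falls alone, I examine translation and the MDM2 inhibitor lane. If p53 rises alone, I suspect DNA damage and measure γH2AX. If nothing moves at either dose, I check the stock and label nascent RNA, since the amount of pre-rRNA depends on its lifetime as well as its synthesis.

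The group is asking about this particular checkpoint, so I'll also knock down uL5 or uL18 at the working dose. If pre-rRNA falls, p53 rises, and the rise depends on those ribosomal proteins, I'll answer yes and state the dose it took.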